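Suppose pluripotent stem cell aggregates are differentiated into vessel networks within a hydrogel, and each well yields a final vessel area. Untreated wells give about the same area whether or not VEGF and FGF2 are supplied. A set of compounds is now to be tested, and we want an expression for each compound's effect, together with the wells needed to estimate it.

Those matching areas conceal different origins: supplements favor outward sprouting, whereas unsupplemented vessels assemble within aggregates.

Write treated area in medium m as T(m) = V(m) × R(m), where V is vehicle area and R is the compound's relative effect. Because R depends on how the network develops, equal V does not imply equal R. It can approach zero in one medium and one in the other.

Therefore, run compound and vehicle both with and without supplements, calculate R(m) = T(m)/V(m), and accept hits from either. The routes are inferred mainly from morphology, so check day 6 images.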